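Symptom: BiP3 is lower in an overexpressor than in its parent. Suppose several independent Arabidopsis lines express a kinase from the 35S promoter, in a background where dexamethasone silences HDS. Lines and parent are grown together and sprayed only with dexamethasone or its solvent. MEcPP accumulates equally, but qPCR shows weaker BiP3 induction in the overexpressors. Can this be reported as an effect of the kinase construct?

Low BiP3 can mislead in this background when a transgene is switched on with estradiol, because that pretreatment dampens the marker by itself. These lines express the kinase constitutively and never receive estradiol, so they need no estradiol control. The ordinary comparison with the parent is right.

Calculate Ct(reference) − Ct(BiP3) for each biological replicate, and compare each line's dexamethasone response with the parent's, giving confidence intervals. If the reduction holds across the independent lines, report that the kinase construct weakens BiP3 induction.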